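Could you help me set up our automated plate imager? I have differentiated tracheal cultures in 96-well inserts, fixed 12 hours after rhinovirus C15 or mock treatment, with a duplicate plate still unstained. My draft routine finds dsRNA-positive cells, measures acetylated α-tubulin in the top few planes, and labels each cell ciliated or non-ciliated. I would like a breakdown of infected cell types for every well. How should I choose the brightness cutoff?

Classify on nuclear FOXJ1 instead, adding it to the duplicate plate's panel. Infection can disperse apical tubulin by 12 hours while FOXJ1 persists, so any tubulin cutoff risks labeling infected ciliated cells non-ciliated. Image the full depth, link each dsRNA signal to its nucleus, and threshold FOXJ1 on donor-matched mocks. Have the routine call positive cells ciliated and export tuft status as a separate measurement. Findings vary between labs, so check that tuftless FOXJ1-positive cells are more common among infected cells than in mocks, and that tufted infected cells retain FOXJ1.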